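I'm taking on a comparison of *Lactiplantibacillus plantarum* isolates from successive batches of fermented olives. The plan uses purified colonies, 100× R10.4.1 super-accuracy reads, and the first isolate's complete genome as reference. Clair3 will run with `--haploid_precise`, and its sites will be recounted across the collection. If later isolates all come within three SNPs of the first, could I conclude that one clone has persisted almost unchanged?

Thin coverage is the usual explanation for finding few variants, but 100× should be ample.

What bothers me is that a single yes-or-no classification controls everything I get to inspect. If some true cases lack the expected trait, the survivors give too low a count. Water testing has this trouble: certain real *Legionella pneumophila* isolates inexplicably fail the standard growth and antibody tests, and it takes an independent method to recognise them.

My expected trait is a homozygous genotype. In Enterobacterales, Clair3 marks some well-supported SNPs heterozygous, also without a known reason, and the option quietly removes them. I can only suspect the same in my species. But a SNP removed from every carrier would never be recounted, so I could be overstating the clone's stability.

Before concluding anything, I'll run PACU on the same alignments, pool its filtered sites with Clair3's, and recount in each isolate, with N wherever a clear majority on both strands is lacking. Rerunning Clair3 without the option should reveal any mislabelling. I'll restore only calls that PACU and the counts support, since taking them all is likely to make matters worse. Uniquely mapped repeats at normal depth stay in. I'll also validate a few isolates with Illumina and check borderline ones against polished assemblies.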